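A sample brings other substances along, and these can hinder the very reaction used to study it.

When a protease digests blood plasma, small solutes, possibly salts, reduce cleavage. Diluting plasma and enzyme together does not abolish the effect, so even the weakest mixtures read low. Removing the solutes by dialysis restores digestion.

In nanopore sequencing, adding more DNA extract can give a poorer library, because one extraction buffer reportedly inhibits the preparation reaction, possibly through its azide. Limiting the extract volume is the usual answer. Both outcomes appear to depend on what arrives with the material of interest.

**Exercise**

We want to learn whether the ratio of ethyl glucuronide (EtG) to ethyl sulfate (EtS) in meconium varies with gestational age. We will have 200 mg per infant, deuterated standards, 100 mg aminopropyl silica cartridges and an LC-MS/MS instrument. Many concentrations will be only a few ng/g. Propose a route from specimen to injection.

**Solution**

A trace measurement is being made on crude material, so anything recovered with the targets may blunt their response. Meconium constituents match the plasma solutes and buffer, and ionisation is probably the vulnerable step. The obvious eluent, ammonia in methanol, recovers standards well but releases heavy interferences from meconium. Small peaks could vanish, leaving ratios only for highly exposed infants.

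Using less sample would sacrifice sensitivity, and dialysis would lose these small analytes. The separation must instead exploit an empirical property of the sorbent: ammonia in acetonitrile frees EtS alone, after which weak acid removes interferences without stripping EtG.

Homogenise with the standards in 0.5 mL methanol, add 1 mL acetonitrile, centrifuge, and load a conditioned cartridge. Using 1 mL portions throughout, wash with methanol, dry, and collect EtS with 5:95 ammonium hydroxide/acetonitrile. Discard washes of 1% formic acid in methanol and then plain methanol. Dry again, collect EtG with 3% formic acid in methanol, and evaporate each fraction separately. Combine the residues in 100 µL of 0.1% aqueous formic acid.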